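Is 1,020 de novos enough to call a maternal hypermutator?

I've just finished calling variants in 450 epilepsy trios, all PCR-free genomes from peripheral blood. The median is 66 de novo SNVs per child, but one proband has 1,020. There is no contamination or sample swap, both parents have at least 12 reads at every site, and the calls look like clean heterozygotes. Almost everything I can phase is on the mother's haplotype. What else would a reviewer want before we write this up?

Accepted answer: A reviewer will want a figure showing the calls by genomic coordinate. At around fifteen times the normal count, my first suspect is a somatic deletion in the mother's blood, although known cases are too few for the count alone to decide.

When cells missing one haplotype dominate her sample, she is genotyped as homozygous reference at sites where her eggs can carry the variant. Her child then shows clean, maternally phased heterozygotes, exactly as you found. A 12-read minimum is easily met by the surviving chromosome.

Should most calls fall on one stretch of one chromosome, calculate her het/hom ratio across it and set that beside your other samples. Check for a sharp deficit of heterozygotes, reduced coverage (absent if the loss is copy-neutral), and a trickle of alternate reads. Include rejected candidates, since your caller probably discarded the sites where those reads were most visible. Another maternal tissue will resolve an ambiguous result.

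If masking that stretch leaves what the parents' ages predict, you have no case for a hypermutator. Remove the trio and refit your age model, as it may be obscuring milder, real outliers. Your interpretation becomes plausible if the excess runs across the genome.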